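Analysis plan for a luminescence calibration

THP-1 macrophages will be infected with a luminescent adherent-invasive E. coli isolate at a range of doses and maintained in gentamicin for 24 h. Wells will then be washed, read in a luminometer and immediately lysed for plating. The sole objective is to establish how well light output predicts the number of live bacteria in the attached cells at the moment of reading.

Use standard lysate CFU as the reference measurement. Supernatant counts after antibiotic withdrawal would be needed if low loads were to be interpreted as clearance, since some adherent-invasive isolates leave THP-1 cells alive and go unrecorded under gentamicin. This calibration concerns only what the washed monolayer holds when it is read. Bacteria lost earlier contribute to neither measurement.

Each well will receive two PBS washes and be read in fresh buffer. Triton will then be added to 1%, and serial dilutions will be plated in duplicate. Colony numbers will be corrected for dilution and plated volume to give CFU per well. The delay between reading and lysis will be short and constant, because both values must describe the same population.

After subtraction of the background from uninfected wells, log CFU will be regressed on log luminescence. Residuals will be inspected for curvature, and prediction error will be assessed on an independently infected plate. The calibration will be adopted over its linear range, using lysate counts alone.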